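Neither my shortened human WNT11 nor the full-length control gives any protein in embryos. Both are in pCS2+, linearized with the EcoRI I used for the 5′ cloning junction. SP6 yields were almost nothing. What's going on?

You've cut between the promoter and the insert. In pCS2+, SP6 sits just upstream of the polylinker, so linearizing at your 5′ EcoRI junction makes the polymerase run off after a few dozen bases. That explains both the tiny yields and the missing protein, and the clones themselves are probably fine.

Linearize with NotI instead, which cuts after the SV40 polyadenylation signal that you need for good expression in embryos. Check that neither insert contains a NotI site. If one does, choose another enzyme from that downstream polylinker that spares the insert, such as Acc65I, which cuts the KpnI site but leaves a 5′ overhang.

Digest about 5 µg, confirm complete cutting on a gel, purify it, and use 1 µg in a 20 µl capped SP6 reaction for two hours at 37°C. Expect roughly 15 to 25 µg of RNA. Before injecting, check for a clean band on a denaturing gel, a few hundred bases longer than each insert.

Run the kit's control template or pCS2+ GFP alongside. If that also yields poorly, suspect old reagents or RNase. If only your templates fail, repurify them with proteinase K and phenol/chloroform, since minipreps can carry over RNase A.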